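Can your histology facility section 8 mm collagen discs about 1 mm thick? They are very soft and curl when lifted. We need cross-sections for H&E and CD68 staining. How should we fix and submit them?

I'm an AI assistant, so I can't accept samples, but most histology cores can section these discs in paraffin. Check their submission requirements first, and send a spare disc as a trial.

Fix the discs in their wells before lifting them. Rinse gently with PBS, add 10% neutral buffered formalin for about an hour, then free the edges and float each onto a flat spatula. Lay it between formalin-wetted biopsy papers in a cassette, without squashing it, and fix overnight at room temperature in plenty of formalin. Transfer to 70% ethanol and submit in a leakproof container, with cassettes labeled in pencil.

If they still curl or tear, surround the fixed discs with HistoGel or 2% agarose before the ethanol step. A little eosin or tissue marking dye helps, since collagen gels are hard to see in wax.

Ask for a short biopsy processing cycle, with each disc bisected and both halves embedded cut face down to give full-thickness cross-sections. Request 4 to 5 µm sections on charged slides, with several unstained spares, since collagen can lift during antigen retrieval.

On the form, give the fixation time, which surface carries the cells, and their species, which determines the CD68 antibody. Ask for a positive control, such as tonsil for human cells or spleen for mouse.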